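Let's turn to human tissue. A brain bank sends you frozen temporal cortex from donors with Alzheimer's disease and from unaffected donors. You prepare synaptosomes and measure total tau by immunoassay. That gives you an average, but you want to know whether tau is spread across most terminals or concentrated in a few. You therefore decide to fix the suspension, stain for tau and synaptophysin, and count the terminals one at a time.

Particles that stick together in the tube get counted as one under the microscope. A single tau-bearing terminal can make its whole cluster look positive. Formaldehyde causes such sticking, including in human material, and brief, chilled fixation followed by glycine doesn't prevent it. Its reversible chemistry probably escapes complete quenching.

So we choose a crosslinker we can switch off for good, ethylene glycol bis(succinimidyl succinate), called EGS. Dissolve it fresh in dry DMSO and give your suspension, in amine-free PBS, 2–2.5 mM for 10 minutes. Follow with 50 mM glycine, pH 7.0, for half an hour at 4°C. Then allow an hour on polylysine glass. Negative particles bind that positive surface unaided, with no spin or chemical anchoring.

Remember that synaptosomes also aggregate before any fixative arrives. Work promptly, pellet sparingly, and mix separately dyed portions before processing. Two-colored objects warn you against trusting colocalization. Finally, the case for EGS rests on qualitative observations in mouse material, so test your antibodies and confirm that fixed and unfixed human particles look similar in size at equal loading.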